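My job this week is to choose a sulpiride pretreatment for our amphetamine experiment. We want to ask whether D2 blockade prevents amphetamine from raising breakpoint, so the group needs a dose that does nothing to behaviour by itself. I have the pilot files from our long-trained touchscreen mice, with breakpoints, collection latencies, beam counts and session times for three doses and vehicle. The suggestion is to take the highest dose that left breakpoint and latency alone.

That rule could hand me a dose that already suppresses movement. Screen pressing and reward collection are both rehearsed, cued acts, and they can stay intact while spontaneous activity drops. If such a dose later blunted amphetamine's effect, we would claim a specific motivational interaction without having excluded a motor contribution.

So I need two verdicts per dose, one for task performance and one for activity. For the second, I'll convert front, rear and magazine counts to rates per minute, because session length depends on when a mouse gives up. I'll subtract each mouse's vehicle rates from this same pilot and inspect the confidence intervals. A fall everywhere suggests general motor suppression, while a fall only at the front suggests reduced engagement. Either disqualifies a dose from being called silent.

I'll recommend the highest dose at which both kinds of measure hold, provided the pilot used the delay we intend to use. A longer wait can reveal effects of sulpiride, which enters the brain poorly. We should also keep a sulpiride-only condition in the main experiment.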